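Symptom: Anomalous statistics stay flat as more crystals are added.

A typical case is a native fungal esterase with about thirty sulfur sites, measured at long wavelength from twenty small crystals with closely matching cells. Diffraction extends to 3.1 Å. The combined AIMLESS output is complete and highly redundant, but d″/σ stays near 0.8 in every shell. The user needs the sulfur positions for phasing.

Remedy: Suspect the merge first. Extra observations cannot reliably remove systematic scaling errors, which can overwhelm a 1% sulfur signal. Before discarding or measuring any crystals, run every consistently indexed, unmerged sweep through phenix.scale_and_merge, leaving Friedel pairs unmerged. Its local scaling and anomalous weighting can decide whether sites are found. Support for this fix is narrow, so check both outputs in SHELXC and SHELXD. Add low-dose data only if the signal is still poor, working toward several hundred observations per Friedel mate and overall I/σ comfortably beyond 100, since sixtyfold multiplicity may fall short.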